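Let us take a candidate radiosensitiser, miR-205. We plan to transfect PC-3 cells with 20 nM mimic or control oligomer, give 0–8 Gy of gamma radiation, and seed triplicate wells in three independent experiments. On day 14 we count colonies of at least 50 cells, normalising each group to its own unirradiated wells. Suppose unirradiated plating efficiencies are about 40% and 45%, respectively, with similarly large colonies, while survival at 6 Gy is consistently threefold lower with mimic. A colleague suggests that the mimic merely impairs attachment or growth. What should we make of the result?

A colony count records cells that attach and then divide enough to reach 50 cells, so your colleague's mechanisms could lower it. However, an attachment defect acts at 0 Gy too, and normalising each group to its own wells removes it. Here it is also small: 40% against 45% is a reduction of about 11%, whereas your threefold difference remains after that correction.

Slower growth deserves more thought, because irradiated survivors often form smaller colonies, and a further slowdown could push them below the threshold without cancelling out. It would have to hide roughly two thirds of the surviving colonies, though. A general growth defect that strong should visibly shrink the unirradiated colonies, and yours are similarly large. If the mimic had no effect on radiation response, you would expect nearly overlapping normalised curves.

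I would read this as radiosensitisation of PC-3 cells by the miR-205 mimic under these conditions. Impaired attachment or growth alone does not plausibly explain it. Report the plating efficiencies, fit the full 0–8 Gy curves and give the dose enhancement ratio at a fixed survival level, which will be considerably smaller than the threefold survival ratio.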